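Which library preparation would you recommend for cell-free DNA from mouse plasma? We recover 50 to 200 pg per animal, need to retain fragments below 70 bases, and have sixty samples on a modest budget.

My choice would be a single-stranded splinted ligation prep, made in-house using the Santa Cruz Reaction (Kapp and colleagues, 2021). It recovers short, nicked and single-stranded molecules that double-stranded kits miss, and sixty samples should justify buying the modified oligos. If nobody has time to optimise it, get a quote for SRSLY, its commercial relative, although your inputs warrant a pilot with either.

1. Collect into EDTA and spin promptly, at about 1,600 g and then 16,000 g for ten minutes each, to limit cellular DNA.
2. Check that your extraction retains short fragments, because many standard columns lose them. The microRNA protocol of the QIAamp Circulating Nucleic Acid kit is one option. Elute into low-bind tubes with Tris and 0.05% Tween-20.
3. Pilot pooled DNA at 50 and 200 pg alongside a blank. Try the lowest published input tier for adapters and binding protein, plus a further twofold adapter dilution, since dimers will be your main problem.
4. For the real samples, use the whole extract without shearing or end repair. Denature at 95°C for three minutes, chill on ice, and ligate at 37°C for 45 minutes, mixing the viscous reaction thoroughly.
5. Purify on MinElute columns and add unique dual indexes, choosing cycles by qPCR. Expect roughly 14 to 18.
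6. Clean up with about 1.5× beads, checking retention with a ladder. If dimers persist, gel-purify the pool once, cutting just above them.
7. Sequence shallowly with paired 50-base reads, and check insert sizes and duplication before buying more.

Bear in mind that 50 to 200 pg is only about 20 to 75 haploid mouse genomes before losses. That suits fragment profiles and broad copy number, but rare variants at individual sites will need more plasma or pooled animals.

If the pilot gives too few unique molecules, try ssDNA2.0, which is more laborious but excellent at tiny inputs. Whichever you use, spread experimental groups across batches so that cleanup differences cannot masquerade as biology.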